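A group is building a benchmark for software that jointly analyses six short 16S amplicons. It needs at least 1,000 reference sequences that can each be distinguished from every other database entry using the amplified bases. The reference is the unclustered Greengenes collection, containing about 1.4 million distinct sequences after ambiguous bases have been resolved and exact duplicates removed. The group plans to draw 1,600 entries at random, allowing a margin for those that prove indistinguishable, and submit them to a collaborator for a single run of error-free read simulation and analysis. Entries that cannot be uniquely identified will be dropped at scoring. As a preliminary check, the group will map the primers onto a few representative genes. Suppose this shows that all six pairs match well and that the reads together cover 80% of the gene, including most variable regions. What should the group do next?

Getting 1,000 usable entries from 1,600 requires at least 62.5% to be unique over the amplified bases. Sampling noise is only about twenty entries at that rate, so the margin depends almost entirely on the true fraction. Error-free simulation removes sequencing mistakes as a concern, and the good primer matches make widespread amplification failure less likely, although a few genes cannot represent every lineage.

Does covering 80% of the gene make that fraction high enough? For two distantly related sequences, it almost guarantees a visible difference. Here, though, each entry must differ from all of 1.4 million others, and its closest neighbours decide the outcome. An unclustered collection is crowded with near copies from heavily sampled organisms, and a random draw lands in those crowds in proportion to their size. Removing exact duplicates still leaves entries that differ by one base or merely in where the sequence ends. If ambiguous bases were resolved by listing the alternatives, that created further near copies.

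An entry with just one neighbour differing at one random position would be distinguishable about 80% of the time. With five such neighbours, each differing at an independent position, the chance of separating it from all of them falls to about a third. Including the variable regions helps, but errors in the deposited sequences need not fall there. I therefore cannot infer the unique fraction from coverage. It might be comfortably high, but if it were 50%, the single run would leave about 800 entries, and the group would discover the shortfall only at scoring.

That uncertainty is cheap to remove, because extracting the amplified bases and grouping identical results is a routine computation even at this scale. Before submitting anything, I would have the group do this for the whole database, using the actual primers and read lengths, and draw the 1,600 from entries whose combined six-region sequence occurs only once. I am confident that enough exist, since they need make up little more than 0.1% of the collection.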